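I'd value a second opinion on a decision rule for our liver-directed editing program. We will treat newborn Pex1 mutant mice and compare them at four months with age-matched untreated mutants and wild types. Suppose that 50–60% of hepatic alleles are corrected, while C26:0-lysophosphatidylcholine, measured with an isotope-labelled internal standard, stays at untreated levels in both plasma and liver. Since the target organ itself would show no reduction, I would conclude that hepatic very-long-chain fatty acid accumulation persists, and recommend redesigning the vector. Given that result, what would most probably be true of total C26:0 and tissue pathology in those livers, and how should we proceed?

Could the unchanged value be an assay error? The labelled standard corrects for recovery and ion suppression, and the wild types show the assay's range. I accept the number. Could editing be too low? Pex1 disease is recessive, so one corrected allele should restore a cell's peroxisomal import. At 50–60% of alleles, at least about half the hepatocytes should be rescued. Liver growth will not dilute a genomic edit.

So what does this marker represent? C26:0-lysophosphatidylcholine holds only a small share of tissue C26:0. Most sits in other lipids, including sphingolipids, other phospholipids and neutral esters. Those pools need not move together.

Is the molecule only a local readout? No, lysophosphatidylcholine also carries fatty acids through the blood, and the liver takes it up. The rest of this mouse remains largely mutant and can keep supplying it. A liver homogenate also contains residual blood and uncorrected cells. The plasma and liver values may therefore reflect the same outside source. Their agreement is not independent proof of hepatic failure.

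Would that supply keep total C26:0 high as well? It could prevent full normalization. But corrected hepatocytes should oxidize very-long-chain fatty acids and draw down their stores. They should also clear branched-chain fatty acids and complete bile acid synthesis, removing toxic intermediates that injure the liver. None of this requires the marker to fall.

I would expect total hepatic C26:0 to be substantially reduced, possibly near wild type, and liver pathology to be improved. I am fairly confident of the direction, though less sure of the size. I would not redesign the vector on this result. Measure total C26:0 after hydrolysis and score histology blind in those same livers. Redesign only if those also show no rescue.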